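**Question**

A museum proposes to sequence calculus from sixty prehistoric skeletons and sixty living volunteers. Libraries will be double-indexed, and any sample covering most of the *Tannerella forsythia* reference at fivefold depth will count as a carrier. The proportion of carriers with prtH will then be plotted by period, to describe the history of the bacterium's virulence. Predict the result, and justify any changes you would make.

**Model answer**

The denominator consists of whatever passes a detection rule, and its composition may differ between periods. A pooled average moves toward whichever subgroup becomes better represented, even when every subgroup stays constant. In mosaic fly wing discs, for example, slow-growing Minute cells cover less tissue in males, for reasons still unknown, so merely collecting more males can suggest stronger cell competition.

Here the possible subgroups are species similar enough to cover the reference. The direction of the error depends on a particular fact: ancient calculus often contains *Candidatus* Tannerella abscondita, a sister species lacking prtH and forsylisin. The plot will therefore probably show prtH rising toward the present, wrongly implying recent acquisition.

Ancient *T. forsythia* already had these genes, and both species survive today, so carriers must be defined by species identity. The museum should assemble and bin samples individually, accept genomes with at least 50% completeness and under 10% contamination, and cluster them with others from across the genus at 95% average nucleotide identity. After confirming the clusters with a marker-gene tree, it should choose references and plot each species separately. Any rise due to the changing mixture should then vanish.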